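Dear student,

Anyone who recovered plenty of intact mouse retrovirus cores from a reaction might assume that they were copying their RNA well. Yet the nucleotides GTP and UTP preserve those cores without restoring full DNA synthesis, as ATP does. Nobody knows why. The general point is that durability can be had without activity.

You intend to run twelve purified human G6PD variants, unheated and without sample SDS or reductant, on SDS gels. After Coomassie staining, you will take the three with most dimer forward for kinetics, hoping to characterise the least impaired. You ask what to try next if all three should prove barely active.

You too would be choosing by what survives, and survival leaves the later steps untested. Like those preserved cores, your dimers could be sturdy but idle, and your better enzymes could be among the rejects.

I would rescore the gels. Working G6PD mostly comes apart on them, to about 70% monomer, while severe variants defective in structural NADP+ binding can linger as a slower dimer, probably a deformed one. Give each of the three possible bands near 116 kDa its own box, and divide by the total including monomer. Establish your own Coomassie wild-type baseline over three runs, and mark surplus top band as a fault. Experience elsewhere is mixed, so test this by assaying the variants that resemble wild type.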